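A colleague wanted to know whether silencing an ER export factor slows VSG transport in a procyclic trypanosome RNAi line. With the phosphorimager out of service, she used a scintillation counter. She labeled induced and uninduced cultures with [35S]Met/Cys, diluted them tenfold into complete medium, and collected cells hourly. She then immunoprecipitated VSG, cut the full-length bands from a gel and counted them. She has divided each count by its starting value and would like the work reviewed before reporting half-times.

Counting gel slices is fine, but her calculation assumes that labeling ended at dilution. In some lines of this kind it carries on for up to half an hour. New labeled VSG then replaces what leaves, the starting count is too small a denominator, and transport appears slow on any detector. Hourly samples could miss the rise entirely. The evidence is limited to a few related lines, so she should test hers.

The essential step is a short pilot with and without cycloheximide, in both induced and uninduced cells, sampled at 0, 5, 10, 20 and 30 minutes. She can try 10–100 µg/mL final, a customary range that needs confirming, and take the lowest dose that halts incorporation.

The drug belongs in the warm chase medium before the cells arrive. She should label for about 15 minutes at 10⁸ cells/mL, mix in nine volumes of that medium, and chill the first sample at once.

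Because surface VSG is cleaved and shed, she must immunoprecipitate the medium too, then add the full-length and fragment counts. A falling sum points to degradation or poor recovery. If the sum is level without drug, dilution is enough. If it climbs, she should repeat the experiment with cycloheximide in control and silenced cultures alike. Dropping early samples or dividing by the highest count is a poor substitute, since some VSG has left by then.

For the final measurement, she needs three biological replicates chased for about four hours. Full-length counts should decline with no initial rise while the fragment accumulates. Fitting the remaining fraction to F(t) = exp(−kt) gives a half-time of ln(2)/k, to be reported with its confidence interval. This covers ER exit, surface delivery and cleavage together, and values beyond four hours are imprecise extrapolations.

Finally, arresting translation might affect trafficking. She should compare late decay with and without the drug and be careful about comparisons with drug-free half-times.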